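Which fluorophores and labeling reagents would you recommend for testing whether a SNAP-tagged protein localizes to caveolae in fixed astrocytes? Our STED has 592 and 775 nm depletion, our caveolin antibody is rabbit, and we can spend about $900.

I'd use SNAP-Cell 647-SiR (NEB) for your protein and an Abberior STAR 580 anti-rabbit secondary for caveolin. Deplete both at 775 nm, since sharing one beam keeps the channels aligned. Add mouse anti-clathrin heavy chain with an Alexa Fluor 488 secondary, because caveolae often adjoin clathrin, whose proteins can then look caveolar. Image clathrin last, as its 592 nm depletion bleaches the other dyes.

Allow roughly $400 for the substrate, $250 for the STAR 580 and $200 for ProLong Diamond without DAPI and #1.5H coverslips, but check current prices. To stay within $900, borrow the clathrin antibodies or buy trial sizes throughout.

- Label live cells with 1 to 3 µM substrate for 30 minutes at 37°C, rinse three times, and wash out for 30 minutes.
- Fix in 4% formaldehyde for 15 minutes, permeabilize with 0.1% saponin, and block with 3% BSA. Keep saponin in the antibody steps.
- Apply your primaries, then the secondaries at 1:200 for an hour. Let the mountant cure for at least 24 hours.

Alexa Fluor 594 is a good substitute for STAR 580 if you already have it. If the tag is extracellular, choose SNAP-Surface Alexa Fluor 647 to label only the surface pool, though it bleaches faster.

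Include substrate-treated untagged cells and single-color controls. Image thin cell edges in low expressers at about 20 nm per pixel, and compare overlap with a shifted-channel control. Shifting won't exclude clathrin adjacency, so check that overlap persists at individual caveolae away from clathrin, especially if it is low. Caveolin also occurs outside caveolae, so confirm a positive result with cavin1 on a parallel coverslip.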